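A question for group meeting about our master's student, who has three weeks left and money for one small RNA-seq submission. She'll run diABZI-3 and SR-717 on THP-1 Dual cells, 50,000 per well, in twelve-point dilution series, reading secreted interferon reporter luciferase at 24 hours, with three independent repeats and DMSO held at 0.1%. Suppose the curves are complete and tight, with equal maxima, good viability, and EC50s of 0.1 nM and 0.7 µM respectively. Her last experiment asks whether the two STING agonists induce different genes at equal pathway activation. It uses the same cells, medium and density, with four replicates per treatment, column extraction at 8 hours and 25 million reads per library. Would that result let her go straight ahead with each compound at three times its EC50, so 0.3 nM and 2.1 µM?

Three times the EC50 gives 75% of maximum with a Hill slope of one and 90% with a slope of two. That could matter, but her complete curves would let her read off matched doses directly. Equal maxima and good viability also leave me little reason to worry about partial agonism or toxicity.

The 0.3 nM dose is small enough that I wonder about depletion. Assuming 200 µl per well, it supplies about 700,000 molecules per cell, so a few hundred thousand binding sites would take a sizeable share. But she is keeping the cells, medium and density, so at the same volume per cell any depletion is already built into the EC50.

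What does change is time. The luciferase accumulates over 24 hours, whereas the RNA is sampled at eight, and the doses differ 7,000-fold. Would both compounds get going quickly enough for that to be harmless? If I assume an association rate constant of 10⁶ per molar per second, 0.3 nM gives a binding timescale of about an hour. At 10⁵ it is about nine hours, while 2.1 µM takes only seconds in either case. So diABZI-3 needs something near the higher value for its delay to be small, and nothing she has measured tells me that.

Those estimates omit dissociation, which speeds equilibration, and membrane entry, which could delay either compound. I therefore can't say that diABZI-3 will lag. But a slow, sustained response and a fast, fading one could give the same 24-hour luciferase with quite different RNA at eight hours. Early and secondary interferon genes would then look compound-specific, and four replicates would only make that artefact more significant. Checking takes a few days of her three weeks, and she cannot repeat the sequencing.

I'm confident that the curves alone don't justify going straight ahead, although the doses may prove fine. I'd have her first run a short dilution series around each proposed dose, with qPCR for IFNB1 and IFIT1 at four and eight hours. She should then sequence the submaximal doses that match at eight hours, using the four-hour values to flag differences that could reflect onset.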